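A hasty reader, seeing an EWS/FLI mutant barely activate an isolated DNA repeat, would call this gene-activating protein dead. Yet the same mutant can work well when the repeat sits within its natural promoter, possibly with help from adjacent factors. In general, a pared-down assay can miss activity that needs its normal setting.

**Exercise**

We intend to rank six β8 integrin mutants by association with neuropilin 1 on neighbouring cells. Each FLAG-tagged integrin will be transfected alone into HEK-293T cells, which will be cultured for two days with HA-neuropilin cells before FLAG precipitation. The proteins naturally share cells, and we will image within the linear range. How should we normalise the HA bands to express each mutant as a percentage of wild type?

**Solution**

A percentage needs a working reference, and this reference comes from a simplified assembly, where binding that relies on nearby components goes unseen. The bait cell corresponds to the isolated repeat, and neuropilin in that cell to the surrounding promoter. The difference is that here even wild type fails. You would divide background by background and rank noise.

The identity of the missing helper can't be deduced from the analogy. It is known, qualitatively, that β8 in these cells needs co-transfected neuropilin to recover detectable neuropilin from next door.

Therefore add equal amounts of Myc-neuropilin plasmid to every bait transfection, reserving HA for the neighbours. Measure HA specifically, because total neuropilin includes complexes within one cell. Confirm that wild type exceeds empty-neighbour and combined-lysate controls, with nothing recovered in the absence of bait. Then divide background-corrected HA by recovered FLAG, and express that ratio relative to wild type on the same blot.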